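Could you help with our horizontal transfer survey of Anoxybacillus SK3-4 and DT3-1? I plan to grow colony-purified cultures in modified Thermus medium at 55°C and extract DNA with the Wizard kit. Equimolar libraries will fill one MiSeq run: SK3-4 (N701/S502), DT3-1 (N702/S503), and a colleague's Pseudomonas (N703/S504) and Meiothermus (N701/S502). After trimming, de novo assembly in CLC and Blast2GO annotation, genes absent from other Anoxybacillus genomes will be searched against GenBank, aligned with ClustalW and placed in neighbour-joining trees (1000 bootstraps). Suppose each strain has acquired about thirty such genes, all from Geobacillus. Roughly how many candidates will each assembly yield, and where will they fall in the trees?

The sequencer assigns reads to samples solely by their index pairs, and you have given both SK3-4 and Meiothermus N701/S502. Unless the software rejects the duplicate, about half the reads labelled SK3-4 will be Meiothermus, and editing the sample sheet cannot separate them. That is ample coverage to assemble most of its roughly 3 Mb genome. Colony purification and trimming won't help, and your filter will select these genes because other Anoxybacillus lack them. They would give well-supported trees even if no transfer had occurred.

Ordinary index misassignment could also put foreign reads into DT3-1, but both its indices are unique, so it should gain at most a few easily removed, low-coverage contigs.

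As planned, DT3-1 should yield about thirty candidates grouping with Geobacillus. SK3-4 should yield roughly two to three thousand, depending on your similarity cutoff, nearly all grouping with Meiothermus, near Thermus, and swamping the thirty real Geobacillus acquisitions. Give Meiothermus an unused pair, such as N704/S505, before pooling, and both strains should yield about thirty. If the run has already happened, resequence SK3-4 or separate the contigs by GC content (roughly 42% against over 60%), confirming that each candidate adjoins Anoxybacillus sequence.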